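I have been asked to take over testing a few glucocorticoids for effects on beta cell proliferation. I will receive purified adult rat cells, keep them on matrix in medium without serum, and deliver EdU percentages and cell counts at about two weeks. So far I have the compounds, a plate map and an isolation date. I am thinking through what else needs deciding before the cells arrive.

These cells can outlive their ability to proliferate in response to glucocorticoids. A start by day 3 works, whereas by day 6 a healthy culture may give nothing. My usual habit of dosing shortly before readout could therefore make every compound appear inactive.

I will anchor the plan to seeding and dose on day 1, after taking a baseline count. Will the effect be spent before I measure it? It should not be, because continuous exposure goes on recruiting cells for around two weeks. I just need fresh medium and compound every three days, with vehicle and 0.1–1 µM methylprednisolone alongside.

I will add 10 µM EdU for the last 72 hours. Since labeling does not prove growth, I also need whole-well live counts divided by baseline and by vehicle.

If dosing slips and I see nothing, I must call that inconclusive. I would then compare day 1 and delayed starts in the same preparations, with equal treatment and pulse lengths and vehicles of matching age. The evidence is narrow, so I would also make that comparison if we changed medium or species.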